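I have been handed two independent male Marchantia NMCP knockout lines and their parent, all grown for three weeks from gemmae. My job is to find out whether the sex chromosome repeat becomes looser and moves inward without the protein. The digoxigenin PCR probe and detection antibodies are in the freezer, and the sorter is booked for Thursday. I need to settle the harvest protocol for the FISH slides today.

My instinct is to fix fragile nuclei hard, but even fixation that suits wild type can erase this abundant repeat's signal in knockouts. I will start all lines at 0.1% formaldehyde, using 100 µL of 16% stock in 16 mL. That value has only qualitative support, so I will run 0.3% and 1% alongside it in every line, matching time and temperature. I will measure volume and edge distance at one concentration that gives intact outlines and high, comparable detection, counting diffuse signals too. Wild type must stay compact and peripheral.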